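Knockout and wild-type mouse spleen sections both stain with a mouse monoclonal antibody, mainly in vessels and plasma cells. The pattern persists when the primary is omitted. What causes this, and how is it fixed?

Your anti-mouse secondary is almost certainly detecting endogenous mouse immunoglobulin, which is abundant in blood and plasma cells. That explains why the staining needs neither the primary nor the target.

Any of these should help:

1. Switch to a validated rabbit primary with an anti-rabbit secondary adsorbed against mouse. This is usually the cleanest fix in spleen.
2. Keep your monoclonal but label it directly, or precomplex it with labelled anti-mouse Fab and mop up excess Fab with mouse IgG. Direct labelling costs some sensitivity.
3. Block with unconjugated anti-mouse IgG (H+L) Fab fragments at about 0.1 mg/mL for one to two hours, then wash before adding the primary. A mouse-on-mouse kit is a convenient alternative, although plasma cells may remain faintly positive. Ordinary serum or BSA blocking won't work.

To confirm the cause, run a section without either antibody. It should be blank. If DAB staining persists, quench endogenous peroxidase with 3% hydrogen peroxide for 10 minutes (0.3% for 30 minutes on frozen sections), and replace any biotin detection with a polymer system. Persistent fluorescence suggests red cell or pigment autofluorescence, which is usually weaker in the far red.

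Then repeat with both genotypes and a no-primary control. Trust the antibody once only the wild type with primary stains.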